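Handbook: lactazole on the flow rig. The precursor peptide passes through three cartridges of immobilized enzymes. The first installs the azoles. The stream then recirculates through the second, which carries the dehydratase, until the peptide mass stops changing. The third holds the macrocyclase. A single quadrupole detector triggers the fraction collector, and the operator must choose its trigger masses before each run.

1. Trigger on m/z 692.20 (2+), as well as native 701.20. Preinstalled azoles do not block dehydration. With no macrocyclase in cartridge two, expect all five free serines to react, giving mainly Dha4-lactazole, 18 Da light.
2. Sample before cartridge three. Losing 90 Da during dehydration, instead of 72, confirms the extra reaction.
3. Add 710.21 if you merge the last two cartridges, because that schedule tends to leave one native dehydration undone.
4. For native lactazole, supply all enzymes together from the start, since macrocyclase timing decides the direction of the error.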